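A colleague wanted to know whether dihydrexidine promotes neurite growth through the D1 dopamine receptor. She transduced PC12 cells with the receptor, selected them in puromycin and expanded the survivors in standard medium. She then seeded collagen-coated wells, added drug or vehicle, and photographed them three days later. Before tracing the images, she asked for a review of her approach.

Expect neurites in her vehicle wells too, possibly enough to hide the drug's effect. PC12 cells release dopamine, which apparently activates the introduced receptor even after selection. She should repeat the experiment with 10 µM haloperidol blocking D1 from transduction through plating. A day after plating, she should wash thoroughly, then compare drug with vehicle for 48–72 hours, keeping 10 µM reserpine in both to deplete dopamine. Washing alone lets the background return. These doses come from one line, so she should confirm that 10 µM SKF81297 restores outgrowth under reserpine.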